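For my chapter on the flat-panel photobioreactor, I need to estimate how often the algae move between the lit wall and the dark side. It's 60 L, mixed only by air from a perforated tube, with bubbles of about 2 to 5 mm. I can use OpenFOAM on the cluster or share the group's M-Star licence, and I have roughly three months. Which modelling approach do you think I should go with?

I'd use M-Star with LES, two-way coupled Lagrangian bubbles and massless tracers for the algae, provided you can get regular GPU and licence time. LES resolves the eddies that carry cells across the panel, and the quick setup leaves time for validation.

1. Spend the first month on the flow. Start with 20 to 30 cells across the light path and bubbles of 2 to 5 mm, checking how the coupling handles bubbles larger than a cell. Track bubbles individually, which is affordable at 60 L, because grouping them into parcels weakens circulation unless the third-law coupling exponent is set to 1 (the default has been 0.5). Compare with measured holdup and dye mixing.
2. In the second, track about 10,000 tracers for several minutes of developed flow, saving positions at 50 to 100 Hz. Check that they don't accumulate at the walls, and repeat one case on a finer grid.
3. Keep the third for analysis and writing. Define the lit zone from measured attenuation and report distributions of light and dark residence times. Apply light afterwards, so one run covers every biomass concentration, and use a small buffer at the boundary so jitter isn't counted as cycling.

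Choose OpenFOAM's Euler-Euler solver with LES if licence access is unreliable or colleagues already have a working case. Keep RANS as a last resort, because crossing rates would depend heavily on the dispersion model.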